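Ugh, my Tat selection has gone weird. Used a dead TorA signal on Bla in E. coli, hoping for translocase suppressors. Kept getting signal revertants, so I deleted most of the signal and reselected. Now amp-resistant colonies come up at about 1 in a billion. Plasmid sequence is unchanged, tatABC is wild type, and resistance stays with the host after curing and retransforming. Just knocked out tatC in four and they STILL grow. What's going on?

My best bet is that you've selected prlA (secY) mutants that export your fusion through Sec. Ampicillin rewards any route to the periplasm, so removing the common revertants exposes these rare mutants. Overproduction of E. coli's chromosomal AmpC beta-lactamase is also a serious contender. The tatC knockouts rule out Tat in those four, and curing and retransforming shows that the mutation is in the host, but not that it needs the plasmid.

The quickest test is to spot dilutions of each cured strain, with and without the reporter, on a twofold ampicillin series from about 2 to 200 µg/mL alongside the parent. That helps separate three possibilities:

1. The fusion is leaving through Sec. This is the favorite if resistance needs the reporter, because prlA alleles of secY can export proteins with little or no signal peptide, and Bla is naturally a Sec substrate. Sequence secY, then secE and secA, and confirm any change by moving it into the parent by P1. To disfavor this route, put a rapidly folding domain in the fusion or counterscreen with a native Tat substrate.
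2. AmpC is overproduced. Promoter or attenuator mutations also fit your frequency. The cured strain will stay resistant, its lysate will hydrolyze nitrocefin faster than the parent's, and cloxacillin at about 200 µg/mL should restore sensitivity. Sequence the ampC upstream region, and reselect in an ampC deletion.
3. Less drug is accumulating. Mutations in marR, acrR or porin regulation give modest resistance without the plasmid or extra nitrocefin activity, often with some tetracycline or chloramphenicol resistance. Raising the ampicillin usually removes these.

If none fits, sequence the genomes of two or three independent isolates and the parent.

For the next round, I'd go back to the full-length signal, since deleting most of it probably left Tat nothing to recognize. Replace the twin arginines using codons that each need at least two base changes to restore arginine. Then mutagenize plasmid-borne tatBC by error-prone PCR, keeping tatA expressed, and select in a host lacking ampC and tatABC. Retransform each hit's tat plasmid into fresh cells straight away, which leaves host mutations such as prlA behind.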